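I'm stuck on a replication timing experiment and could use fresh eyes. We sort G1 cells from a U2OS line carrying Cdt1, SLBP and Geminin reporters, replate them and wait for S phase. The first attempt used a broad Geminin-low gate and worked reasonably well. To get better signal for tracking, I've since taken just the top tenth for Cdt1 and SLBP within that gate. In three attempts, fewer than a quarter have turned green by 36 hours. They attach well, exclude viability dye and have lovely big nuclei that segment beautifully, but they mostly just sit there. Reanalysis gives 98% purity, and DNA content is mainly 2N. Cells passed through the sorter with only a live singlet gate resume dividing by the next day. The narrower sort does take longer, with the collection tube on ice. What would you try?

My best bet is that your tighter gate selects cells that have stopped cycling. The Cdt1 reporter accumulates with time in G1, so the brightest tenth is enriched for quiescent or senescent cells. Big nuclei fit, and such cells would still be viable, 2N and 98% pure.

I'd return to the Geminin-low gate and take roughly the 20th to 60th percentiles of Cdt1-positive cells, dropping the SLBP cutoff and excluding the largest cells by scatter. Recover tracking signal with 2x2 binning or a nuclear marker.

The longer wait on ice is the other candidate. To separate them, sort dim, middle and top-tenth Cdt1 fractions simultaneously, plus broad-gate cells that you either plate immediately or hold on ice for the full duration. Plate at equal density, since sparse cultures can lag, add 1 µM EdU, and fix at 24 and 36 hours. If only the brightest fraction stays unlabeled, it's the gate, and high p21 with low phospho-Rb would support arrest. If the iced control stalls, collect in short batches into room-temperature complete medium and plate promptly.

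If the middle gate is too asynchronous for replication timing, try mitotic shake-off from a subconfluent flask. Yields are lower, but you get cycling cells entering G1 together within an hour or two.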